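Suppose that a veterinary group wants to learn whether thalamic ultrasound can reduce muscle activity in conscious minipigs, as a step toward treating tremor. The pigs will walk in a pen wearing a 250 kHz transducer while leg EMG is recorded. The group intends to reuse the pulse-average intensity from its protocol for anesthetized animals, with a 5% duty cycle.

Settings borrowed from anesthesia disturb most awake ewes, causing head shaking or sudden movement even at this duty cycle. Pigs may differ, but the remedy for sheep is the place to start. Give each pig about ten seconds of sonication, watch it, and repeat at lower intensities until it stays calm. Ewes usually settle near 5 W/cm² in situ and still show motor suppression. Treat that only as a rough guide, and calculate doses from pig skull transmission. Then test for suppression against no-ultrasound sessions, using the intensity that each pig accepts.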